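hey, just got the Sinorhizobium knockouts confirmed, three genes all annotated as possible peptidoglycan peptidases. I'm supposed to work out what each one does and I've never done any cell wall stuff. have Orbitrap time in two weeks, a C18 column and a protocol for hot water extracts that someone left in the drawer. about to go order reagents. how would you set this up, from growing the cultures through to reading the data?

I'd analyse both hot water extracts, which show recycling intermediates and precursors, and digested sacculi, which show the wall itself. Extracts alone could miss a periplasmic peptidase or make it look like a recycling enzyme.

Order mutanolysin, pronase, SDS, sodium borohydride, boric and phosphoric acids, and LC-MS grade formic acid and acetonitrile.

1. Grow wild type and mutants in triplicate in TY at 30°C. Harvest at matched OD in exponential and stationary phase.
2. For extracts, wash 10 mL of cells in cold 0.9% NaCl, boil in 200 µL water for 15 minutes, spin and filter.
3. For sacculi, boil cells from 100 mL in 4% SDS for an hour. Wash thoroughly by ultracentrifugation, since SDS ruins MS. Treat with pronase, boil, wash and digest overnight with mutanolysin. Reduce with borohydride in pH 9 borate, then acidify to pH 3 to 4.
4. Run 1 to 30% acetonitrile in 0.1% formic acid over 30 minutes, in positive mode with MS/MS.
5. Assign peaks with PGFinder or Skyline and compare normalised areas.

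Accumulating species suggest the substrate. More pentapeptide points to a D,D-carboxypeptidase and more crosslinks to an endopeptidase. More soluble anhydro-tetrapeptide is ambiguous, because these fragments inherit the wall's composition. If UDP-MurNAc-tetrapeptide also builds up, suspect a recycling L,D-carboxypeptidase. If the sacculi instead lose tripeptides and 3-3 crosslinks, suspect a periplasmic L,D-transpeptidase, though redundant enzymes can mask this. Confirm hits by complementation, and try double mutants if nothing changes.

Practise on wild type this week, because sacculi take several days, and check the proteins for signal peptides meanwhile.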